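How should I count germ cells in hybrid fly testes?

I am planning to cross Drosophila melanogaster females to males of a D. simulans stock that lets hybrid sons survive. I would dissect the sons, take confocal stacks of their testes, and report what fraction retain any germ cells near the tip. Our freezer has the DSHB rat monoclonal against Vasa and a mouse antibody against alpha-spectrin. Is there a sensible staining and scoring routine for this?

A count like this arises when an antibody binds Vasa and you treat the resulting fluorescence as a germ cell. A dark tip can therefore mean either that the cells are gone or that the antibody cannot see them. Your monoclonal recognizes melanogaster Vasa but not simulans Vasa. In ovaries of hybrids from melanogaster Hmr^2 mothers and simulans w.501 fathers, it misses germ cells from the germarium through stage 3 while still staining older egg chambers. Whether testes behave this way is not established.

If you can borrow an anti-Vasa that recognizes both species, use it. Confirm that it stains early germ cells in each parent species, then set your imaging on hybrid tips. A recipe that works in ovaries is 30 minutes in 3.7% formaldehyde followed by a cross-reactive rabbit polyclonal at 1:500.

If you are limited to what is in your freezer, do the following before the main count.

1. Dissect a few hybrid testes and a few pure melanogaster testes, and fix them in parallel.
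2. Stain both sets with the monoclonal and anti-alpha-spectrin, using secondary antibodies that distinguish rat from mouse.
3. In the spectrin channel, locate cells with round spectrosomes or branched fusomes. These structures identify early germ cells without relying on Vasa.
4. Examine those same cells in the Vasa channel. Signal in older cells farther along the testis does not answer the question.
5. If you find no such cells in the hybrids, dissect more, since you have not yet tested the antibody on them.

Then act on what those cells show. If they stain reliably for Vasa in both sets, keep the monoclonal and do your count. If they stain in neither, fix the protocol and repeat. If only the hybrid cells lack signal, obtain an antibody validated against both parents before calling any testis empty.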